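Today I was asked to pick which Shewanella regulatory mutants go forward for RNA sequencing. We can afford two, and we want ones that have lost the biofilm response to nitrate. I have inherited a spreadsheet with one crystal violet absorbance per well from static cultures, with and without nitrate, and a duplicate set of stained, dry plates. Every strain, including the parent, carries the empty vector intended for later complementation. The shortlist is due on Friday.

My shortlist depends on what a flat response means. Each absorbance combines the surface ring with the bottom film, and nitrate may affect mainly the latter. If the vector has thickened the ring, I could spend our budget on mutants that respond normally.

With a fraction f of untreated stain on the bottom, a k-fold change there moves the total by 1 + f(k − 1). A tripling would look like a doubling at f = 0.5 and just 1.2-fold at f = 0.1. Sorting the spreadsheet might therefore merely rank ring size.

I will keep solvent away from the duplicates, photograph their walls and undersides, and score the two regions independently. If the rings are heavy or variable, I will rank on the imaged bottom response relative to the parent's.

I don't know that our vector has this effect, so I also need the parent and candidates without plasmid, grown beside the vector carriers with and without nitrate. Only mutants whose defect holds there go for sequencing. Friday's list will be provisional.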